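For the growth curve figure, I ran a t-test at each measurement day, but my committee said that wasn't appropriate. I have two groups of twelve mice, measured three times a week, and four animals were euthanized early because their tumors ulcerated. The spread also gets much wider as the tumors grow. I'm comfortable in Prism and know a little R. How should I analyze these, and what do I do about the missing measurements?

Fit a mixed-effects model to log tumor volume. Daily t-tests inflate false positives and ignore that you measured the same mice repeatedly, and the log deals with the widening spread.

In R, load lmerTest and run lmer(log(volume) ~ group * day + (day | mouse), data = d), with one row per measurement and day as a number. The group by day interaction tests whether growth rates differ. Report that difference with its confidence interval, plus doubling times, which are log(2) divided by each slope. Start from when tumors became measurable to avoid zeros, and add a quadratic day term if the log curves bend.

Prism also works if you log-transform and choose its mixed-effects analysis with the Geisser-Greenhouse correction, though it treats days as categories.

Keep the four euthanized mice in, with their later values left blank, and don't carry their last measurements forward. The model handles this provided dropout is explained by what you had already measured. Ulceration may not be, so report each animal's group and removal day, and check that the conclusion holds using only data up to the first euthanasia.

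For the figure, show individual mice on a log axis with the fitted group lines, and mark the removals. Raw means can dip misleadingly when large tumors drop out.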